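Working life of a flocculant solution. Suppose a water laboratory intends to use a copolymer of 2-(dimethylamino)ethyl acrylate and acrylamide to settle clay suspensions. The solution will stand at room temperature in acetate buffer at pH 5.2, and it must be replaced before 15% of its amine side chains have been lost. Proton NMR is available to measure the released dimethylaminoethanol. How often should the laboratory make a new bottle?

The working life must come from early loss measured at pH 5.2. Simple base catalysis suggests that each pH unit slows ester hydrolysis tenfold, giving a 250-fold slowdown between pH 7.4 and 5. For the related copolymer with 30% hydroxyethyl acrylate, in phosphate saline at 22 °C, that whole interval gives only about tenfold. A life calculated by scaling can be at least ten times too long.

Hydrolysis of these polymers also begins quickly and then eases, probably because the carboxylates it creates repel hydroxide. A rate averaged over weeks therefore understates the damage to a new solution. Assume both effects for the flocculant, and obtain its own rates as follows.

First, convert the permitted loss L to a budget, B = −ln(1 − L). For 15%, B is 0.163.

Second, dissolve the polymer in the storage buffer and keep it at the storage temperature. Take spectra at once, several times during the first day, and daily for a week. Calculate x, the released dimethylaminoethanol as a fraction of released plus bound side chains.

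Third, plot −ln(1 − x) against time. Fit a slope k1 before a breakpoint t1 near one day, and a slope k2 after it.

Fourth, calculate the limit. The conservative value is B/k1. If B exceeds k1·t1, the slower phase may be credited, and the limit becomes t1 + (B − k1·t1)/k2. Both slopes must belong to pH 5.2.

Finally, keep a fresh sample of the actual formulation for the proposed life, recording its pH and spectrum at the start and finish. If the pH moves, use a stronger buffer and repeat. NMR is uncertain by about two percentage points, so the loss must be below 13%. Adopt the replacement interval if it is, and shorten the interval if it is not.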